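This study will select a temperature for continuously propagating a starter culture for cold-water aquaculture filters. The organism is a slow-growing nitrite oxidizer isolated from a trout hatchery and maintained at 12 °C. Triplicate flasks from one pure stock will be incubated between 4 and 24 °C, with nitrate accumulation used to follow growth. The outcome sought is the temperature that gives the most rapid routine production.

The primary endpoint will be the fastest temperature with stable rates over at least three passages. An initial lead may prove unsustainable, and deterioration can extend beyond passage two. That concern comes from one ammonia oxidizer, so its relevance here will be tested.

Rates will be exponential-phase slopes of ln(nitrate) against time. The initial leader, flanking temperatures and the 12 °C control will be subcultured at one dilution and nitrate concentration. Continued decline against the control will disqualify a temperature, and ambiguous trends will trigger further passages. Twelve months or more are reserved for the coldest flasks.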